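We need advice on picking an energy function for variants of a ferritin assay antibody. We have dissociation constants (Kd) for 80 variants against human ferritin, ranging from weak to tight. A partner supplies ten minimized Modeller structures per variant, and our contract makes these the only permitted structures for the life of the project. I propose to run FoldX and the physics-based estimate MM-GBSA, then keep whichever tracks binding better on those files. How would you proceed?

Proceed as you propose. The program that builds the models becomes a concern when you want a general verdict on a score, or are free to choose how structures are made. Among variants of the antibody VRC01, for instance, FoldX's correlation with affinity is roughly twice as high on Rosetta structures as on Modeller ones, so Modeller alone undersells it.

Your contract settles that choice. The structures used to select the score come from the same source as all those you will score later, and performance on any others cannot alter your decision.

Prepare the files consistently for each method, including a RepairPDB pass before FoldX. Score all ten structures for every variant and take the mean. Convert the measurements to binding free energies with ΔG = RT ln Kd, using the gas constant R, the assay temperature T in kelvin and Kd in molar units. Then correlate each method's means with ΔG, expecting lower energies for tighter binders. Adopt the method with the stronger positive correlation as the score for your partner's models.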